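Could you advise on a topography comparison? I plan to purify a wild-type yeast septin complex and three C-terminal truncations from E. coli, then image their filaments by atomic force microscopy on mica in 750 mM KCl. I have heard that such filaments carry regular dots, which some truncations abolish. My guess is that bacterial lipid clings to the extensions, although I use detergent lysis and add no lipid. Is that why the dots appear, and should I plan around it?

Lipid is the likely explanation, and you should plan around it. In at least one yeast septin complex under your conditions, dots sit about 32 nm apart along one side of single filaments, even after detergent lysis and high-salt washes. Truncating either of two partner subunits abolishes them, while truncating a third brings them closer together. Their occasional fusion fits lipid, but the case rests on how they look and behave, so coiled coils and leftover detergent remain possible.

Your mutants cannot settle this, because each loses an extension together with anything it holds. Add the following work.

1. Image all four constructs, and describe any lost dots as dependent on the deleted extension.
2. Extract equal amounts of a dotted and a bare construct with chloroform and methanol.
3. Estimate from the dots' size and number how much lipid they would contain. Spike another sample with no more than that and extract it too. Without this control, an empty lane could just mean an insensitive assay.
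4. Run the extracts by thin-layer chromatography beside a buffer blank and phospholipid and detergent standards.
5. If the spike shows and the constructs contain neither lipid nor detergent, favour protein and skip any cleanup.
6. If either substance appears, you have carry-over. More of it in the dotted construct suggests that it forms the dots, without proving it. Try washing the immobilized protein with a dialyzable detergent such as CHAPS, then remove the detergent. This is not an established remedy, so check that the complex is still intact.
7. Reimage any washed protein with and without added lipid. Dots that go with washing and come back with lipid point to bound lipid.

Reserve protein from each preparation for extraction, and run the plate before you label any height difference as a domain.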